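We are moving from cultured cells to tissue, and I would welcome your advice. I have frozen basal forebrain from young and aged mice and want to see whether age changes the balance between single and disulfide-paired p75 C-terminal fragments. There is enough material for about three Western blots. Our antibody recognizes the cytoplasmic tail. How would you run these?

The default for a disulfide-linked pair is reductant-free buffer, but that can leave p75-CTF smeared and its monomer underrepresented, probably owing to aggregation. Your tissue could then look richer in dimer than it is. Plan on sample buffer with 1% β-mercaptoethanol, a fifth of the normal strength. The transmembrane link, Cys257 in rat numbering, can withstand this while the smear clears.

Homogenize on ice with protease inhibitors and 10 mM iodoacetamide, though thiol blocking alone may not keep the lanes clean. Spend your first blot on pooled extract at 0%, 1% and 5%, with blank lanes between them. The dose reflects just one group's practice and may need adjusting for brain. Look for monomer at 25–30 kDa and a dimer around 50 kDa that vanishes on complete reduction. Go lower if 1% removes the dimer, or slightly higher if haze persists.

Then run both ages together with matched buffer, heating and waiting time. State the concentration used, and describe any age difference as a relative change.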